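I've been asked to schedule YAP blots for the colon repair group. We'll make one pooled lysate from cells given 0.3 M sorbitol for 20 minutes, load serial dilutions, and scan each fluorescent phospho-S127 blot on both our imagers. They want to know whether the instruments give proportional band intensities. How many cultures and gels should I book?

That's a heavy stimulus for people studying a mild disturbance, and responses can change sign as competing pathways engage. Healing mouse colon corresponds to about 0.1 M sorbitol, which can reduce YAP phosphorylation via OXSR1 and induce its targets, while 0.2 M upward increases phosphorylation. Reports vary, so I'd check that in our cells if I were modelling repair.

But both imagers will read the very same bands. Whichever way the cells respond, it can't affect whether the instruments agree. I'll book one batch of cells at 0.3 M and three gels, alternate which imager goes first, and plot the paired intensities.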